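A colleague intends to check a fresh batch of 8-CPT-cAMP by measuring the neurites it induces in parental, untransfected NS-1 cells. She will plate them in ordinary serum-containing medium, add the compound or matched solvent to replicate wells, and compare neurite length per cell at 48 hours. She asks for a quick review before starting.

Run it as written. Vehicle wells become misleading when NS-1 cells stably express human D1, because their own dopamine activates that receptor and drives outgrowth. That line needs 10 µM reserpine during agonist tests.

Her cells are parental, so they have no introduced D1 and lack this spontaneous growth. Reserpine would have nothing to correct. She should seed evenly, score all wells by the same rule, and subtract mean vehicle length from mean treated length. The plan is approved with solvent in ordinary medium as its baseline.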